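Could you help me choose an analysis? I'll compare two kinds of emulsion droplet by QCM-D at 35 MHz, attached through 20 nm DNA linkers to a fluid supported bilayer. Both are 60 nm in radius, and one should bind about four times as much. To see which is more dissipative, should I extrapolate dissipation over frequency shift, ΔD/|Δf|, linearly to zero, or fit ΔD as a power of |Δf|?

Most people would first worry about droplet size, but yours is matched. I'd look at the use of a ratio across unequal loads. When something enlarges a denominator out of proportion to its numerator, the fall gets mistaken for a change in character. Mice given an unfamiliar injection can drink extra water, probably from stress, so sugar solution's share of their intake drops although they drink just as much of it.

Extra binding could do that to you. With fixed tethers, |Δf| tracks coverage while ΔD rises as roughly coverage^0.85, which would make your better binder seem nearly a fifth less dissipative. The ratio follows |Δf|^−0.15 and lacks the usable intercept that directly adsorbed particles give.

Choose the power fit, but test the exponent, since I can only suspect that droplets on mobile tethers behave alike. Zero before binding and fit each log–log slope freely. If both plots are straight with slopes near 0.85, compare a in ΔD = a|Δf|^0.85. Use another shared exponent if the data support it, and if they share none, compare ΔD at matched |Δf|.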